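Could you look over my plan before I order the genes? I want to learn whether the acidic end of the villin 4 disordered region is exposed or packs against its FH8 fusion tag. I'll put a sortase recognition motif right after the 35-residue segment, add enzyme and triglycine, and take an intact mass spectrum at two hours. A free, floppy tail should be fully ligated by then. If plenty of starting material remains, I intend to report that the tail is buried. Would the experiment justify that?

No. With the motif directly after this segment's five terminal acidic residues, ligation is slow and still unfinished at four hours, although the tail is disordered. The neighboring acidity is probably responsible, though the motif may simply need more room. You should therefore expect leftover substrate without any burial. Here is what I would do.

1. Order three versions. Keep your direct fusion, add one with a single glycine before the motif, and add one with a ten-residue linker there, consisting of four glycines and a serine repeated twice.

2. Run them side by side at room temperature with the same enzyme stock. Use 50 µM substrate, 10 µM heptamutant sortase (SrtA7M) and 10 mM triglycine in 20 mM PIPES pH 6.8 with 50 mM NaCl, since the expected timings belong to that recipe.

3. Take intact mass spectra at 30 minutes and four hours. Estimate conversion as the product signal divided by the sum of the product and substrate signals.

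4. Compare the constructs. Expect the long linker to give complete conversion by the first sample. The single glycine should give over 90% by the second, when the direct fusion will still be incomplete.

5. Interpret the difference narrowly. Faster ligation with a spacer implicates the junction, but it doesn't identify the mechanism or show contact with FH8. If even the long linker brings no gain, examine the enzyme, the triglycine and the reaction conditions.

6. Address burial with a structural measurement, such as comparing NMR spectra of the segment with and without the tag.

Drop the inference from slow ligation to a buried tail. For any ligated material you need in the structural work, use the one-glycine construct and a four-hour incubation, which keeps you closest to the native protein while giving good conversion.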